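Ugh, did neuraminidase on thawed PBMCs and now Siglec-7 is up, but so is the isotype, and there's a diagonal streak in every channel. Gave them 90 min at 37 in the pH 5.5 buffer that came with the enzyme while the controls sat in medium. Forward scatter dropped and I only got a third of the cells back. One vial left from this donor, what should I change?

Change the buffer first. Ninety minutes at pH 5.5 very likely killed many of the cells, which explains the low scatter and recovery. Dead cells bind antibodies nonspecifically, giving the streak and raised isotype, so you can't interpret the Siglec-7 increase yet.

Rehearse on spare PBMCs, comparing medium, neutral buffer alone and neutral buffer plus enzyme. I'd start with Vibrio cholerae neuraminidase at about 25 to 50 mU/ml for 30 minutes at 37°C in HBSS with calcium, 10 mM HEPES and 0.1% BSA, around pH 7. Your current enzyme may also work there, but titrate it because suppliers' units differ. Confirm digestion by increased PNA or reduced SNA binding. If it's incomplete, add more enzyme or try pH 6.5. If only the enzyme tube dies, lower the dose or change preparations.

Once that works, thaw the last vial into warm medium with DNase and rest it for one to two hours. Split it into mock and enzyme tubes with identical buffer and handling. Wash cold, add a viability dye and Fc block, then read Siglec-7 on live, single NK cells and monocytes separately. A rise with a flat isotype would then be believable, and could reflect unmasking.

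If the rehearsal still gives viability below about 85% or poor recovery, keep that vial frozen until it's sorted.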